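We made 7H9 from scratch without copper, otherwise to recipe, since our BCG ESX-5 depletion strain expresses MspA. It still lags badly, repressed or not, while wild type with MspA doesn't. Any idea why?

My first suspect is the zinc. At 7H9 levels, either zinc or copper can inhibit an M. tuberculosis ESX-5 knockdown carrying MspA, even unrepressed, while sparing wild type with MspA. Probably the porin admits more metal than the knockdown can handle.

To check this in BCG, omit both metals, keep the iron, and add each back separately (1 mg/L ZnSO₄·7H₂O or CuSO₄·5H₂O). Run the depletion strain with MspA or empty vector at OD 0.05, unrepressed, beside wild type with MspA. Match antibiotics, since kanamycin can chelate copper, and compare within each medium, as low metals may slow everything. If the MspA strain catches up and zinc restores its lag, leave both out.

If only the MspA version still lags, try it without antibiotics. MspA increases permeability, so routine doses can slow even a resistant strain. If that helps, keep only the porin plasmid's selection. Otherwise, sequence the plasmid and try fresh transformants or weaker expression.

If both versions lag, the strain may be too short of ESX-5 even when unrepressed, because regulated promoters rarely match native expression. Compare the target transcript with wild type by RT-qPCR. If it's low, titrate ATc in a Tet-on system, or try another clone or promoter in a Tet-off one.

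A long lag followed by a normal doubling time can also mean few viable cells, so use fresh, unrepressed, mid-log starters and plate for CFU.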